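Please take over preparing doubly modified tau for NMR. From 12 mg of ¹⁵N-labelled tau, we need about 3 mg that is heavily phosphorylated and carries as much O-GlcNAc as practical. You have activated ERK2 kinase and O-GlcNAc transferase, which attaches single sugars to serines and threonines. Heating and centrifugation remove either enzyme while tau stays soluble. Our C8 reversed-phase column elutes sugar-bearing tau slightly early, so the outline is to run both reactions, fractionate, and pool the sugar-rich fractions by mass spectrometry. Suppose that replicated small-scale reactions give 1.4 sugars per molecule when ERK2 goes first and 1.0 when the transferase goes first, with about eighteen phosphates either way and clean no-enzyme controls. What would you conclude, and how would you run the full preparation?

Taken at face value, 1.4 against 1.0 says to run ERK2 first. Replication and clean controls argue against noise or background, and eighteen phosphates either way suggests that sugar barely hinders the kinase overall. Phosphorylated tau may well be the better transferase substrate, although the earlier heating step also differs between orders.

But the number we finally record is sugars per molecule in the best 3 mg. That depends on how well we select a quarter of the material, as well as on the starting average. If sugars were added roughly independently, a mean of 1.0 would leave about 26% of molecules with two or more, and the best third would average about 2.1. That is an idealized ceiling, but it shows that enrichment could be worth more than the extra 0.4.

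For enrichment to work, elution position has to report sugar content. With only the transferase used, sugar is the main difference between molecules. After ERK2, eighteen phosphates is an average over many counts and site combinations, and phosphorylation also shifts reversed-phase retention. That spread could easily swamp a slight sugar shift, so early fractions would partly select phosphoforms. Pooling by mass would get harder too, since the signal splits across many species, and two sugars weigh almost the same as five phosphates.

So running both reactions before the column risks leaving us near 1.4. I think that is likely, though your numbers do not demonstrate it. Nothing requires the column to come last, however.

Would enriching first compromise phosphorylation? The richer pool might lose an occasional site, but the unchanged phosphate count makes a large loss unlikely. Would we lose the sugar afterwards? O-GlcNAc is ordinarily stable to brief heating near neutral pH, and tau stays soluble. Handling losses just mean collecting somewhat more than we need.

I would glycosylate all 12 mg, heat and spin, then fractionate on C8 while the tau is still unphosphorylated. I would pool the richest 4 mg or so by mass spectrometry, exchange it into kinase buffer, and finish with ERK2 and its removal.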